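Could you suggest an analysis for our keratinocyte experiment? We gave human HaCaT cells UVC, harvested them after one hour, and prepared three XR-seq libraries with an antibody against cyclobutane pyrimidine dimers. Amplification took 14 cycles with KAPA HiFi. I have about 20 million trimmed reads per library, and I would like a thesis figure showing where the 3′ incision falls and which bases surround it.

First establish that your read ends are real cuts. KAPA HiFi can amplify fragments that missed 3′ ligation by mispriming on insert bases resembling the adapter's start. Trimming strips those bases, so a direct plot would show cuts too near the dimer, followed by an adapter-like motif.

1. Align with mismatches allowed. Multiply each length's count by its peak positional dipyrimidine frequency, and keep the range between the sharp drops, probably 22–30 nucleotides.
2. Fetch the three reference bases past each 3′ end, respecting strand.
3. By length, divide the fraction matching your adapter's first three bases by the product of their background frequencies.
4. If there is enrichment, strongest in short reads, discard matching reads of all lengths without extending any. This matters most, and it costs only about 1–2% of genuine cuts.
5. Filter background sites identically. Keep two-base matches, but distrust any lingering adapter-like motif.
6. Locate dimers using reads whose sole mismatch is cytosine to thymine. Most should lie 4–10 nucleotides from the 3′ end, and any short-read excess at 1–3 should shrink after filtering.

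Then draw your figure from the retained reads.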